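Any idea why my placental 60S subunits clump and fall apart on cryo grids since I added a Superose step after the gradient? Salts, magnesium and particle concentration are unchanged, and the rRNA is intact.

My best bet is that the column removed the residual sucrose that was protecting the subunits. Without it, free 60S can unfold and stick together, even with identical salts and intact rRNA. The damage may happen at the air-water interface or on the concentrator membrane, so keep about 12% sucrose while concentrating and dilute to about 1.2% just before plunging. Treat that as a starting point, and screen either side for clumping and contrast. The column may also remove stray proteins that coat the interface.

The quickest test is negative stain of the same prep before and after the column, alongside a column aliquot with your old sucrose concentration restored. If the eluate looks good in stain but bad in ice, the damage happens on the grid. In that case, use 2 nm continuous carbon or graphene oxide at about 50 to 100 nM, but keep the sucrose, since a support alone may not protect them. On unsupported grids, also try a little detergent, such as 0.005% NP-40, just before plunging. Detergent often means you need more particles.

If the eluate already looks bad in stain, and adding sucrose back doesn't help, suspect any reconcentration needed after the column. Spin concentrators create very high concentrations at the membrane, so compare samples from before and after that step. Add the sucrose first and spin gently with frequent mixing, or use the peak fraction directly on carbon with 1.2% sucrose. Less likely, the column itself is stripping loosely bound proteins or removing polyamines that were in your earlier buffers. A protein gel will reveal major losses, and about 0.5 mM spermidine in the running buffer is worth trying. Avoid the leading edge of the peak, where aggregates run.

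If they remain fragile, crosslink with 0.05% glutaraldehyde for ten minutes on ice in an amine-free buffer, then quench with Tris. Freeze some material prepared the old way in the same session as your control. Unless the Superose removes a contaminant that matters, I'd simply drop it, since gradient-purified 60S is usually clean enough.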